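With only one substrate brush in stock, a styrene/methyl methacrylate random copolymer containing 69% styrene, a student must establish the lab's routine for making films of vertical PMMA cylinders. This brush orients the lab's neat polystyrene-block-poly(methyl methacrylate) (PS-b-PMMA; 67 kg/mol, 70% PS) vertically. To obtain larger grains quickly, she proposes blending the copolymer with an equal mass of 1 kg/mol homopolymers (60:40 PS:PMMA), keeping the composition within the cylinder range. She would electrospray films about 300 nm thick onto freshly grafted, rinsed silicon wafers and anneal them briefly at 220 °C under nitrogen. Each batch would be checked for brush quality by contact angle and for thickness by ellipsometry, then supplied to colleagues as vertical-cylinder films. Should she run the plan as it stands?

Her blend works out to about 65% PS overall, so cylinders are a reasonable expectation, and such short homopolymers should speed ordering. Nitrogen limits oxidation, while fresh grafting, rinsing and contact angles address a defective brush. Electrospray can leave rough deposits, although the lower viscosity of the blend should help them level at 220 °C.

The harder question is whether a good brush for the neat copolymer is also a good brush for this blend. Vertical orientation requires the PS and PMMA domains to have nearly equal interfacial energies against the substrate. Half of her film would now consist of chains only about ten units long. Such chains tend to collect at interfaces and can penetrate the brush, and their end groups have a substantial effect on wetting. They could widen the neutral window or shift it away from your 69% brush. The similarity in overall composition does not settle which, and she has no second brush to fall back on.

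Could thickness make the substrate unimportant? At 300 nm, the film is roughly seven to ten cylinder spacings thick. PS and PMMA have similar surface energies near 220 °C, so vertical cylinders may well form at the top, provided the additives preserve that balance. But a preferential substrate could still hold parallel cylinders underneath, and a brief anneal need not produce one orientation throughout. Even a convincing top-view image could therefore mislead her.

Would her batch checks catch this? Contact angle shows that the brush is reproducible, and routine ellipsometry gives thickness. A film with buried horizontal cylinders would pass both, and colleagues might discover the problem only when etching or pattern transfer failed. The recipe may work, but nothing in the plan tests the property she is promising.

She should therefore qualify the recipe before supplying any films. Have her make a pilot with the exact blend, brush, thickness and anneal, remove the PMMA, and examine both the top surface and a cleaved cross-section by scanning electron microscopy. She should adopt it as the lab routine only if the cylinders run vertically all the way down to the brush.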